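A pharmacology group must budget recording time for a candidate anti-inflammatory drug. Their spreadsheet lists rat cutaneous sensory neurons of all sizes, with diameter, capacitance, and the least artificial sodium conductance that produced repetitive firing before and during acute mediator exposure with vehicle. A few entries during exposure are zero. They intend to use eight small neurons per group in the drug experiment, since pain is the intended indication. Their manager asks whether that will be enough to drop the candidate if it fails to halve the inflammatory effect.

**1. Which cells should the budget be based on?**

It should be based on medium–large neurons, above about 30 µm. Small neurons begin near their tipping point, and mediators bring both classes to a similar endpoint. Expect larger cells to lose around half their threshold or somewhat more, and small cells to give roughly a quarter of that absolute shift. At equal scatter, a quarter of the signal demands sixteen times as many cells. Eight small neurons would probably miss even complete block, so a useful drug could be discarded. If its target exists only in small neurons, budget for more of them or another readout.

**2. How should the inflammatory effect be obtained?**

Use cells that fire transiently at baseline and convert with added conductance. Keep temperature and virtual kinetics fixed, and reset to −65 mV in each condition. Find rheobase to within 50 pA with two-second steps, then increase the conductance, rechecking rheobase, until rheobasic stimulation gives more than three spikes. Divide by capacitance to obtain g*, and repeat during exposure. Spreadsheet entries obtained with ramps or fixed suprathreshold steps measure something else.

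Calculate Δ = g*(before) − g*(during), separately by size class. Keep the zeros, which represent cells that mediators alone made repetitive. Log ratios cannot accommodate them. The eventual analysis should compare Δ between drug and vehicle, accounting for baseline.

**3. How many recordings does the decision require?**

For 80% power at the 5% level, use n ≈ 16 × (SD/(fΔ))² per group, where f is the fraction blocked. Planning values of Δ = 0.16 nS/pF, SD = 0.09 and f = 0.5 give about 20 medium–large cells per group. Add a margin for cells that cannot be converted before the recording becomes unstable. These planning values rest on limited evidence, so substitute the group's own vehicle estimates and measure drift without mediators.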